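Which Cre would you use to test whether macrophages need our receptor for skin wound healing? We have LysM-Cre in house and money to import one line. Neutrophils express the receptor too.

I'd import Cx3cr1-CreERT2, which targets the monocytes supplying most wound macrophages while largely sparing neutrophils. LysM-Cre deletes in both, so it can't separate them alone.

1. Give tamoxifen at about 75 mg/kg daily for five days before wounding, then every two to three days, because fresh monocytes replace deleted ones.
2. Use heterozygous Cre mice, since the knock-in disrupts Cx3cr1. Include tamoxifen-treated floxed and Cre-only controls, as both tamoxifen and Cx3cr1 dosage can affect healing.
3. Measure deletion in sorted wound macrophages and neutrophils. Some resident dermal macrophages will escape, and some dendritic cells will delete. Escapers can hide a phenotype, though not always, so if healing is normal, check for near-complete loss, ideally in both lines, before calling the receptor dispensable in macrophages.

If tamoxifen is unacceptable, import neutrophil-directed Mrp8-Cre instead. A phenotype with LysM-Cre but not Mrp8-Cre implicates macrophages, though indirectly, provided Mrp8-Cre deletes as well in neutrophils. Either way, start the LysM cross now.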